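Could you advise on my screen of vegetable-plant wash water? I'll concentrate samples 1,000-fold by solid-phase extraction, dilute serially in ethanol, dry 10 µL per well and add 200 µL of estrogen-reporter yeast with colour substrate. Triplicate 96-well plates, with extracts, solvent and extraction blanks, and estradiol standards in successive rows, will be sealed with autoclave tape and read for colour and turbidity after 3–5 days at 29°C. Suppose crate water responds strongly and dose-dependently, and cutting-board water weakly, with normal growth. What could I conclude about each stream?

The yeast screen is standardized around steroids such as estradiol, which are involatile, active in picogram amounts and stay where they are dried. Putting different samples in successive rows relies on that immobility. Wash-water extracts need not share it. Plastic crates and cleaning agents can contribute alkylphenols and plasticizers, which are weak estrogens and so must be present in far larger amounts to give a strong response. Some, notably alkylphenols, can creep over plastic or move through the air between wells. Taping the plate limits evaporation but does not isolate the wells during several warm days.

The amount of transfer needed is small. If the strongest crate wells hold roughly a hundred times the detectable dose, movement of about 1% could produce a weak positive next door. That could not explain the strong crate response, but it could explain the entire cutting-board response. Parallel dilution series could even give the receiving row a convincing dose dependence, and triplicate plates with the same layout would repeat it. Colour in the blanks would reveal the problem, but clean blanks farther from the crate row would not exclude it.

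Disinfectant toxicity is another possibility in such concentrates, but normal growth argues against substantial killing, so it is unlikely to explain the difference between the streams.

Provided the extraction blanks are clean, the crate water can be reported as estrogenic in this assay, with approximate estradiol equivalents and no identification of the compounds responsible. The cutting-board water remains unconfirmed, since weak activity of its own and transfer from nearby wells would look alike. Each extract should be rerun on its own plate, with empty rows and yeast-containing blanks beside it, and with a separate standard plate as a clean reference. Only a response that persists in isolation should be attributed to the cutting-board stream.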